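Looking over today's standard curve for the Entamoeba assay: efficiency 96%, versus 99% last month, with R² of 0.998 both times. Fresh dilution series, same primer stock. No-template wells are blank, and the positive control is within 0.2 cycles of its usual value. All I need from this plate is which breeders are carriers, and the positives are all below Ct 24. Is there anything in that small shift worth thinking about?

No, a shift from 99% to 96% is ordinary variation between fresh dilution series. It corresponds to a slope change of only about 0.08 cycles per tenfold dilution, and both values sit comfortably within the usual 90 to 110% range.

Your blank no-template wells and steady positive control show that the assay is behaving, and positives below Ct 24 are far too strong for that difference to change a call. Go ahead and mark those breeders as carriers.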